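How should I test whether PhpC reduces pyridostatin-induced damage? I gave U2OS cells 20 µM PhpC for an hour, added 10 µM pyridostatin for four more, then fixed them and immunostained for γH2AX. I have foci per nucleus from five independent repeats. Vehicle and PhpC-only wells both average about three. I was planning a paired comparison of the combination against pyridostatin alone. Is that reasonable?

Yes, go ahead with that comparison. It becomes misleading when PhpC moves the baseline, as can happen when G-quadruplex foci are stained with azMultiTASQ in pre-extracted, fixed cells. There, PhpC alone may increase counts, especially in the cytoplasm, and mask a weaker response to the ligand. You are counting γH2AX, and your PhpC-only wells sit at the vehicle level, so both pyridostatin groups start from the same place.

Keep the detection threshold fixed within each repeat, and make sure that pyridostatin clearly raises counts over vehicle. Take the mean foci per nucleus for each condition in each repeat, and divide the combination mean by the pyridostatin mean. Then test the five log ratios against zero, which is a paired t-test on log means. Your sample size is the number of repeats, however many nuclei you scored.

Report the geometric mean ratio with its confidence interval, and plot both controls beside the treated groups. An interval lying wholly below one supports a reduced damage signal, even if counts stay above vehicle.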